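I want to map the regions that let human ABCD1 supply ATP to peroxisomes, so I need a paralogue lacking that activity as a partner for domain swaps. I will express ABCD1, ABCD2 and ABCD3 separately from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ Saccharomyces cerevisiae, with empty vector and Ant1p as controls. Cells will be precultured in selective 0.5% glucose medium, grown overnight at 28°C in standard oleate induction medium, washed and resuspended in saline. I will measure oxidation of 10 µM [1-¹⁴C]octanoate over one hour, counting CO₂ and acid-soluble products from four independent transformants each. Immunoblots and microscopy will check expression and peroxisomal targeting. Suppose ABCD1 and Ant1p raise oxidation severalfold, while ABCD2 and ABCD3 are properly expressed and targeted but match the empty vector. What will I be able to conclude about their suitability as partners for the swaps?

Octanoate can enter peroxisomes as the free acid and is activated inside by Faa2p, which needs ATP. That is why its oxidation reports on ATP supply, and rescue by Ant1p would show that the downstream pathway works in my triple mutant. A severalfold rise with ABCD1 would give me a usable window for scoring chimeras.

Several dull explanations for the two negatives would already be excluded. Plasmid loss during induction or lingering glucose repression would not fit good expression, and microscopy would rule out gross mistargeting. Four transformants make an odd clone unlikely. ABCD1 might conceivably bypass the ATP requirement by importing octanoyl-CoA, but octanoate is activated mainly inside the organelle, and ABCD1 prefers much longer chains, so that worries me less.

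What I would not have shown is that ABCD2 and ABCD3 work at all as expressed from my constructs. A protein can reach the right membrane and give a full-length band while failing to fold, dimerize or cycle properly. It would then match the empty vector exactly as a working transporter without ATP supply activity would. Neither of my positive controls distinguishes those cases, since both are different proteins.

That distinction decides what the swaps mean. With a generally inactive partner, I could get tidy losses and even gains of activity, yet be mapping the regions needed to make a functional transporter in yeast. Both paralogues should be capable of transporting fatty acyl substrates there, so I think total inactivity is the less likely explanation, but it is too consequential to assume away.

Their ability to carry those substrates also makes me question my medium. I would be loading the cells with oleate overnight, and ABCD2 and ABCD3 handle oleoyl-CoA more readily than ABCD1 does. Could they simply be too occupied with it to carry ATP? Stored lipid could keep supplying the competitor after the saline wash. Ant1p carries no acyl-CoA and ABCD1 favours longer chains, so both controls could work while two capable paralogues looked inactive. Showing that they restore oleate oxidation would not remove that risk.

The result would therefore establish neither as a partner lacking ATP supply. Before making chimeras, I will grow all five strains on ethanol without oleate or the oleate ester Tween 80, and repeat the octanoate assay against vector grown the same way. The CTA1 promoter should remain active once glucose is gone. If both paralogues now rescue, I need a different partner. If one stays negative while ABCD1 and Ant1p still work, I will use it after confirming that it transports fatty acids in cells retaining ANT1.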